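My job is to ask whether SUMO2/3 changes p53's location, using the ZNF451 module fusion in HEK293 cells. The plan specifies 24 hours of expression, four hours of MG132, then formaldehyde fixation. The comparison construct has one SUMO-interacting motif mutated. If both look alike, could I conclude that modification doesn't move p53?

I'd be letting bystanders pile up with something my construct needs, and a limited stock stretches only so far. Overexpressed cystine transporter tends to underperform, probably because other transporters share its escort to the surface. Here undegraded proteins would hold the SUMO2/3, so matching images might just mean too little modification, and I'd dismiss a real effect.

MG132 can cut modification by this module, probably by emptying the free SUMO2/3 pool, so I'll image without it. Since other labs get mixed results, I'll immunoprecipitate from treated and untreated wells and compare SUMO2/3 per tag. I'll also mutate both motifs, because a single mutant can keep working in cells and narrow the contrast further.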